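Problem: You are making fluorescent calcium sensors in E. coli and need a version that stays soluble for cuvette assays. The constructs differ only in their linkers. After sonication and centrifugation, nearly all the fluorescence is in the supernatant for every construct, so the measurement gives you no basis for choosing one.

Likely cause: Sonication may be hiding the differences. Aggregated fluorescent protein can remain bright, and ultrasound can disperse it so that it no longer pellets.

Remedy: Replace sonication with mild detergent extraction.

1. Grow and store replicate pellets identically, including mEGFP and empty-vector controls.
2. Suspend them gently in B-PER at 4 mL per gram, and rock for 15 minutes at room temperature.
3. Reserve some lysate, then centrifuge for 10 minutes at over 20,000 × g.
4. Resuspend each pellet in B-PER to match its supernatant's volume. Keep free calcium equal, since it affects sensor brightness.
5. Read background-corrected supernatant (S) and pellet (P) fluorescence in the linear range. Confirm that they sum to the total, and rank by S/(S + P).

If mEGFP extracts poorly, freeze and thaw every sample. Look for nonfluorescent protein by SDS-PAGE.

Verification: Experience varies between laboratories, and sensors need their own validation. Divide several cultures between both methods. If mEGFP extracts fully either way but a sensor needs sonication, suspect aggregation. Confirm your choice by size-exclusion chromatography.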